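A fruit fly neuron can branch slightly differently when it makes a disabled version of a protein that blocks synaptic release, possibly because some activity remains. That version is the usual control for the working blocker. If both shift branching the same way, the gap between them understates the blocker's effect. Any control that partly imitates a treatment can make it look ineffective.

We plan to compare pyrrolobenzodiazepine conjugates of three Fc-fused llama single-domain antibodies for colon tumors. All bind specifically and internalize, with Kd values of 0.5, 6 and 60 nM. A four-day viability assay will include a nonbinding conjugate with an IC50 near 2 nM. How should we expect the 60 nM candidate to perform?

| Part | Fly | Conjugates |
|---|---|---|
| Comparator | Disabled blocker | Nonbinding conjugate |
| Its own effect | Alters branching | Kills cells |
| Possible reason | Residual activity | Pinocytosis or free payload |
| What gets hidden | A subtle change | Targeting that needs higher concentrations |

At 2 nM, occupancy, C/(C + Kd), is about 3% for this candidate, ignoring avidity. Its curve may therefore sit on the control's, inviting rejection. An extra baseline helps in flies, but untreated wells would only show how large our background is.

**What to know:** With conventional antibodies, a moderate binder can look nonselective in culture and yet be best in vivo. For this format that is a suspicion, which xenografts must settle.

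**What to do:** Keep all three, because they bind specifically and internalize. Test them and the control at equimolar doses and matched loading, descending in threefold steps. Measure circulating conjugate for at least three weeks and regrowth for six to seven, then select for tolerability and durable low-dose control.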